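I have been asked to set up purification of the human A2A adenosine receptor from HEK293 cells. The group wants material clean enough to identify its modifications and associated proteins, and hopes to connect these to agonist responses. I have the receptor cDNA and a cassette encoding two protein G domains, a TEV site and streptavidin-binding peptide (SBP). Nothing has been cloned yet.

My biggest decision is which end gets the cassette. The long tail looks inviting, but attaching these 20 kDa there costs about 20-fold in agonist potency for cAMP. Poor Gs coupling is the likely reason, though that is an inference. Antagonist affinity stays normal, so binding would falsely reassure me. The N-terminus, although short and without a signal peptide, carries the cassette with signalling intact.

1. I will assemble the promoter, Kozak sequence and start codon, both protein G domains, TEV site, SBP and full-length receptor with its own stop codon. SBP then stays on the receptor after cleavage.
2. I will pick about three stable clones, plus untagged controls, and obtain Kd and Bmax by antagonist saturation binding. I need similarly expressing lines, because spare receptors can disguise weak coupling.
3. I will measure cAMP across a full CGS21680 dilution series, as a saturating dose alone can conceal lost potency. To proceed, I need EC50(tagged)/EC50(untagged) close to one, within the scatter among clones, and a similar maximum.
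4. I will solubilise membranes in 0.1–0.5% dodecyl maltoside at a detergent-to-protein mass ratio of 4:1 to 8:1, clarify, and dilute to 0.1–0.2%. Then I will capture on IgG, release with TEV, recapture on streptavidin and elute with biotin. Untransfected cells will go through everything in parallel.
5. I will check how much receptor reaches the surface. Even a healthy line yields immature, chaperone-bound receptor from the endoplasmic reticulum, so some of my eluate will come from outside the responsive pool.

Passing the cAMP test will not prove that phosphorylation, ubiquitination or internalisation is normal. The support for this design also comes from just one receptor in one cell type. If the group moves to an untested receptor, I will compare both placements, and redesign if its N-terminus is cleaved or binds ligand.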